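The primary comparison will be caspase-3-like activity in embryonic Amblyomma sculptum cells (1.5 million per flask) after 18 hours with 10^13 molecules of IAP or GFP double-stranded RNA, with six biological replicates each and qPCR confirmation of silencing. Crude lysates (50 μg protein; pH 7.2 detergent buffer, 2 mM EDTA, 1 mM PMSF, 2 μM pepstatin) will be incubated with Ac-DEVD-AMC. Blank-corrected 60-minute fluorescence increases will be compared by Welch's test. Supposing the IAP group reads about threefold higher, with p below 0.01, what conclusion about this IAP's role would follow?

The inhibitor mixture covers serine, aspartic and metalloproteases, but leaves cysteine cathepsins and the proteasome largely active, and these can cleave Ac-DEVD-AMC to some extent. To explain the result, however, they would have to supply a large share of the signal and rise sharply after IAP silencing in particular.

That is unlikely under these conditions. Lysosomal cathepsins work best at acidic pH and generally cleave poorly after aspartate, while the proteasome handles this substrate much less efficiently than activated effector caspases do. Both groups also receive the same dose of double-stranded RNA and are assayed at equal protein. Any shared background cleavage would add to both readings and shrink the fold difference. A rise in effector caspase activity, meanwhile, is the expected direct consequence of removing a functional IAP. The term caspase-3-like already allows for not knowing which tick caspase is responsible.

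With silencing confirmed by qPCR, a threefold increase across six biological replicates at p below 0.01 will therefore be read as a real increase in effector caspase activity. We will conclude that this IAP normally restrains caspase-3-like activity in embryonic A. sculptum cells, supporting an anti-apoptotic role, and that reducing its expression is enough to release that activity within 18 hours without an added death stimulus.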